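Antibody blots of the enzyme PTEN are meant to measure what fraction is oxidized. They work after peroxide, but S-nitrosocysteine yields a form that one common antibody hardly sees, probably through masking of its binding site. Oxidation then reads low. Success with one form of a target does not establish sensitivity to another.

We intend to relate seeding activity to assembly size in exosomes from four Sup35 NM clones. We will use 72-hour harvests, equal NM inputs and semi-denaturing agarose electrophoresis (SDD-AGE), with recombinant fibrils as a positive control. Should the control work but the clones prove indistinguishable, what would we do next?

The control represents just one of several possible forms, so it can succeed while others go undetected. Fibrils, like peroxide-treated PTEN, validate only the easy case. SDD-AGE loses detergent-sensitive assemblies and poorly separates small ones, so the clones may seem more uniform than they are. Since this loss precedes antibody binding, the remedy must come earlier too.

Look next for small oligomers, which can vary greatly behind similar SDD-AGE patterns. Expose unlysed exosomes in PBS to 0.005% glutaraldehyde for 15 minutes at 37°C. Stop with Tris, add SDS, and immunoblot from a polyacrylamide gel. Add exosomes bearing only soluble NM as a control: they can smear although the matching lysate remains monomeric, so do not score smearing alone as aggregation.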